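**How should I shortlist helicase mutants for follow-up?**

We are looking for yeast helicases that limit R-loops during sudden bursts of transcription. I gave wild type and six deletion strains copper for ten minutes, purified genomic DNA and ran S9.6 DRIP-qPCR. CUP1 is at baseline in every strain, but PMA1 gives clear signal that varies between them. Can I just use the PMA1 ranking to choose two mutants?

**Best answer**

Remeasure CUP1 by crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) before choosing. DRIP reports only hybrids that last through DNA extraction and digestion. Those at a gene switched on minutes earlier can go undetected, probably because they are unstable. PMA1 signal cannot validate the CUP1 negatives, and ranking on it could favor helicases that act on a different, stable population.

Put tet-off FLAG-RNase H1 or empty vector into each strain, and remove doxycycline 16 hours before collection. After the copper pulse, add formaldehyde to 1% directly to the cultures for 10 minutes at growth temperature. The essential point is to do this before any centrifugation. Quench with glycine, lyse, sonicate, capture on anti-FLAG beads, reverse the crosslinks and run qPCR.

Compare the copper-dependent increase in percent input between strains. Count it only where it exceeds an intergenic region and that strain's copper-treated empty-vector control, because busy genes give false ChIP signal.

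The benefit at CUP1 is plausible but unproven, and binding is only a proxy for hybrids. Check whether excess RNase H1 suppresses an associated phenotype in your chosen mutants.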